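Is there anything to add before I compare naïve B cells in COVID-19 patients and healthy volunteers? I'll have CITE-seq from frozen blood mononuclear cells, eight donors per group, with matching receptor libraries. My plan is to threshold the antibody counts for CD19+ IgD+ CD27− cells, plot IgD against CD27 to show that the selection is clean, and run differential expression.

Add a check using your receptor libraries. Your plot will look clean by construction, yet around three in ten cells in such a CITE-seq gate can be classified as memory once RNA and receptors are considered too. That fraction can differ with disease and produce apparent changes in naïve cells. Not every lab sees this, and fluorescence sorts seem considerably purer, so test your own data.

Make sure CD27 distinguishes an IgD+ CD27+ population. Then, for a few patients and volunteers, tabulate isotype and mutations for each gated heavy chain, with their memory cells as positive controls. Don't rely on isotype, which misses unswitched memory, or treat light mutation alone as proof.

If both groups are unswitched and close to germline, carry on unchanged. If memory-like sequences are frequent, inspect the staining before piloting non-linear CD20-low/mid, CD24-low/mid, CD21-mid gates, then reassess purity and yield. You'll lose cells, and the disease imbalance can survive. Wherever contamination differs between groups, quantify it per donor and call a difference intrinsic only if it holds among individually verified naïve cells.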